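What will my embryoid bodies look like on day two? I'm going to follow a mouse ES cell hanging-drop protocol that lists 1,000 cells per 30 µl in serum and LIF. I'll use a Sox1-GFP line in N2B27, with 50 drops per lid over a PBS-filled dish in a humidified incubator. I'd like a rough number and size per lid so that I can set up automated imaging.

Best answer: People usually warn about evaporation, but your PBS reservoir and humidified incubator should cover two days.

What stands out is that you've kept a protocol's hardware while replacing its medium. The outcome of a self-assembly method belongs to the whole combination, and can change even though every pipetting step is identical.

Your source would predict 50 similar spheres per lid. Set the software for those and it may reject real aggregates as debris, making your culture look larger in diameter and more even than it is.

Expect multiple aggregates per drop, unequal in size and smaller on average. That is what roughly 800–1,000 mouse ES cells typically do in N2B27 drops, even though the same medium gives single aggregates in round-bottomed wells. Whether serum, LIF or the base medium makes the difference is unknown, and there's no dependable number to quote. Photograph about ten intact drops on day two and take the mean count, k. Each lid should yield 50 × k × the fraction recovered, with aggregates founded by at most 1,000/k cells on average. Choose your objective, field count and debris cutoff from those photographs, keeping the little ones in.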